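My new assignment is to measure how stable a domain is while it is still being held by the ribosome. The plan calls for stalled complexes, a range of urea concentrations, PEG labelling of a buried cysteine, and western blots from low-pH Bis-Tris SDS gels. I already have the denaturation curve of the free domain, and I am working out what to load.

What catches my eye is the gel's low pH, which leaves tRNA on the chain. Peptidyl-tRNA can retain an effect of urea even in SDS, running lower after intermediate concentrations. If I expected a straight row, I could mistake that for proteolysis, release or a folding transition.

My first gel will therefore carry the titration without PEG, together with a portion of every sample digested with RNase A after incubation. Level free-chain bands will tie any dip to the tRNA. Uneven ones will send me looking for incomplete digestion, degradation or a distorted gel. Since the effect is documented for just one protein, I must establish its size and range myself.

On the labelled blots, I will move my boxes to suit each lane, make sure the species stay resolved, and calculate labelled/(labelled + unlabelled) from unsaturated signals. That fraction is my folding readout. I will fit it below about 3 M urea, because ribosomes dissociate, borrowing the free domain's m-value and multiplying it by the midpoint to get the free energy.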